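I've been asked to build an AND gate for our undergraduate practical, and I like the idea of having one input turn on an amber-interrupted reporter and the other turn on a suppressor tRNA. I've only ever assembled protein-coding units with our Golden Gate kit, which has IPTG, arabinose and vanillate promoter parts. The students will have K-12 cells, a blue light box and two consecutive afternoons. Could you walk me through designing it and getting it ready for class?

I'd put the serine suppressor supD under arabinose control, since tRNA leak matters most, and amber sfGFP under IPTG. IPTG and vanillate promoters often transcribe an operator, which can stay on a tRNA's 5′ end and inactivate it. Use MG1655, because DH5α and XL1-Blue already suppress amber.

Order supD with about 40 native bases on each side for processing, and overhangs that fit between promoter and terminator, omitting the RBS. Change an early sfGFP serine codon to amber and end the gene with ochre. Assemble both on a p15A backbone with araC and lacI, then sequence.

On afternoon one, students spot cells on glucose-free LB antibiotic plates containing no inducer, 0.2% arabinose, 0.5 mM IPTG or both, alongside a stop-free control. Grow overnight at 37°C and view through an orange filter.

Rehearse a fortnight ahead. If the gate glows with IPTG alone, reduce IPTG or weaken the reporter's RBS. If only the control glows, try replacing supD's leader with a hammerhead ribozyme that cuts immediately before the tRNA.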